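# Brief distension can hide drugs that act on substance P signalling

A strong, noxious stimulus does not necessarily engage the pathway that your drug targets. In ex vivo mouse colon, lumbar splanchnic nerve firing during a standard brief pressure ramp (0-80 mmHg in about 100 seconds) is not detectably reduced by 10 µM aprepitant, which blocks the NK1 receptor for the neuropeptide substance P. Nor is it reduced by 100 µM cromolyn, which inhibits chemically evoked substance P release. During a slow ramp to 120 mmHg, each drug cuts the overall response by about a third.

The brief ramp can therefore make an active compound look inactive. Vigorous, repeatable firing shows that the preparation works, but not that substance P contributes to the response. If blocking the receptor changes nothing, a null result for a release inhibitor tells you little.

The likely reason is that brief ramps end before much substance P is released. The higher pressure could instead be responsible, so keep both the slow filling and the high endpoint:

1. Suppress contractions with atropine and nifedipine, 10 µM each.
2. Run two reference ramps from 0 to 40 mmHg, filling at 1 mL/h with the outflow closed.
3. Then apply compound or vehicle in separate preparations, and continue treatment throughout the test. Include a separate 10 µM aprepitant group as a positive control.
4. Run one ramp from 0 to 120 mmHg at 1 mL/h, which takes roughly 6-10 minutes.
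5. Express baseline-subtracted firing as a percentage of the second reference peak, and compare the areas under the pressure-response curves.

These conditions work in healthy mouse distal colon, although 120 mmHg exceeds physiological pressure. Whether they extend to other tissues, peptides or release inhibitors isn't established. In another tissue or disease model, compare the effect of aprepitant, relative to vehicle, on your usual ramp and on a slow, high-pressure one. Inhibition on the slow ramp alone means that your usual protocol misses NK1-dependent firing.

Brief ramps remain useful for other questions. They detect a direct antagonist of the sensory channel TRPA1. They also detect the extra firing caused by a TRPA1 agonist, and its prevention by pretreatment with aprepitant or cromolyn. In unsensitised mouse colon, use the slow ramp to 120 mmHg by default for a compound aimed at substance P release or signalling, and do not reject one on brief ramps alone.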